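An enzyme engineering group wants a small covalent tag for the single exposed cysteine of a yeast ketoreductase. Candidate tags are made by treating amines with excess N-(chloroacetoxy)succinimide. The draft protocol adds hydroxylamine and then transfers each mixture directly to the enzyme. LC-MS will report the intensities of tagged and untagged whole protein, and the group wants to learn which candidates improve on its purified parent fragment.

Start with what is measured. For unmodified intensity U and single-adduct intensity A, the labelled fraction is approximately A/(U + A). This ratio conceals the total signal, and it becomes meaningless as both peaks approach the noise.

Next, consider what reaches the enzyme. At nominal fragment concentration C, with E ester equivalents and fractional conversion f, residual ester is at most C × (E − f). For 50 µM fragment and two equivalents, that ceiling is 50–100 µM. Ester can acylate protein, adding about 76 Da each time, which makes routine quenching look sensible.

However, hydroxylamine reaches the enzyme too, and for some proteins it makes U + A collapse. Modest acylation can be measured, whereas a missing spectrum cannot be corrected. The mechanism is unsettled and homologues are unreliable guides, so the choice must be made experimentally.

1. Separate the two effects by incubating enzyme, under the conditions in step 4, with DMSO, hydroxylamine alone, quenched amine-free mixture, or unquenched amine-free mixture. Record absolute signal and adducts.
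2. Choose quenching only if the signal survives. Otherwise work unquenched, provided that blank remains mostly unmodified. If both options fail, lower E or purify the products.
3. Combine 20 µL of 10 mM amine with 20 µL of 20 mM ester and 30 mM diisopropylethylamine, all in DMSO. Check conversion by LC-MS after one hour. If quenching, treat an aliquot just before use at the tested hydroxylamine concentration.
4. Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl. Include DMSO-only and reagent-only wells to measure actual background. Read after 24 hours at 4 °C.
5. Exclude multiple labellers, and retain candidates whose expected single adduct exceeds the parent's at equal concentration and quench condition.
6. Retest these purified, and examine selectivity separately, since greater reactivity alone can raise A.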